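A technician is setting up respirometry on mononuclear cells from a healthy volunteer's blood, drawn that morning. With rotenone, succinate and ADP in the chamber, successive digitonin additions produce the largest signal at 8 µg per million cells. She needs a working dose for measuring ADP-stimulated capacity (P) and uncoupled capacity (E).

**What would adopting 8 µg immediately get wrong?**
It would probably understate E. These cells give a two-phase titration whose top already represents excess detergent.

**What should she run instead?**
She should measure P and then E with saturating complex I and II substrates, giving separate chambers 2, 3, 4, 5 or 6 µg per million cells.

**Which dose wins?**
The winner keeps both capacities high and nearly equal. Insufficient digitonin shuts ADP out, lowering P. A surplus lowers E and eventually P too, so agreement alone is not enough.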